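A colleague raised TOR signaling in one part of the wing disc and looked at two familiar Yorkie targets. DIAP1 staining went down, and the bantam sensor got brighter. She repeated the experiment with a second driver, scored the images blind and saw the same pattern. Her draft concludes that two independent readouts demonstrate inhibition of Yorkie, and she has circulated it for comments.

The decreases are convincing, but the readouts share more than Yorkie. Both protect against apoptosis, and excess TOR can suppress them together while Yorkie's output and binding show no decline. Blinding and replication cannot distinguish those causes.

The essential addition is a transcriptional panel of fj-lacZ, ex-lacZ and a minimal Yorkie-responsive diap1 enhancer, each shown to dim after Yorkie knockdown. Falling reporters would support her claim. Steady reporters beside reduced DIAP1 protein would point to a bypass.

Mixed results call for chromatin immunoprecipitation, using 150–200 discs per genotype and IgG, unrelated-locus and knockdown controls. Localization or S168 blots cannot arbitrate, since under TOR inhibition both can suggest activation while binding and transcription drop. She should also stain for active caspase before interpreting disc size.

Until then, the draft should read: "TOR hyperactivation reduced DIAP1 protein and bantam activity." She can add that a Yorkie-independent route is favored, although support for it is mostly negative evidence.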